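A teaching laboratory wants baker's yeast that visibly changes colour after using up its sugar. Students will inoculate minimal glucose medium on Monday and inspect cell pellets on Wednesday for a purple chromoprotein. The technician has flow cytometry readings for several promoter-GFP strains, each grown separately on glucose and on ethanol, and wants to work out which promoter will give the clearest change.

Protein made equals synthesis rate integrated over time, and that rate depends on both transcript abundance and translation capacity. Growth on ethanol gives ADH2 both. In Monday's flask, ADH2 starts only as glucose disappears, when translation may be limited. Although that explanation is unproven, output can be tens of times lower. Promoters that rise earlier get a longer productive window: HXT7 peaks around one day, and SSA1 around two. Therefore, try SSA1 first. Evidence is slim, so follow GFP through the actual classroom batch, choose dim-early, bright-late candidates, and confirm their colour.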